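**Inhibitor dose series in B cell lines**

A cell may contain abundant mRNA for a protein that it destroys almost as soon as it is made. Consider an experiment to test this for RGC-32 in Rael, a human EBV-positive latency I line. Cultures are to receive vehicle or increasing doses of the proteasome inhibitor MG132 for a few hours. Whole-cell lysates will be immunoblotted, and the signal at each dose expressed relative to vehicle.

The vehicle lane is the denominator of every ratio, so the experiment depends on detecting RGC-32 in untreated cells. Direct lysis in conventional 4% SDS buffer can leave that lane empty even though the protein is there. Fold changes then cannot be calculated, and modest accumulation may go unseen. Adding sodium chloride makes a faint latency I band visible, probably through improved solubilization.

Prepare the sample buffer with **300 mM NaCl** in addition to 4% SDS, 10% glycerol, 5% β-mercaptoethanol, 50 mM Tris-HCl pH 6.8, 1 mM EDTA and 0.01% bromophenol blue. Harvest while the cultures are still viable, and use this buffer for the vehicle, every dose and a latency III positive control. Run equal cell equivalents together, measure unsaturated bands and correct for loading. Accumulation of ubiquitinated proteins shows that the inhibitor has acted. A weak vehicle band is normal for these cells.

A reproducible rise in RGC-32 supports a role for the proteasome and justifies a cycloheximide chase in the same buffer. If the band stays level despite effective inhibition, turn next to its synthesis.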